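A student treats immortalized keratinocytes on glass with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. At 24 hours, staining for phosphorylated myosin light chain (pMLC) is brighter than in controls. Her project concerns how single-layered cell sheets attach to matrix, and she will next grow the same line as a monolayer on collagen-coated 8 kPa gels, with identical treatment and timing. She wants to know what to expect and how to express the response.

Start from what produces the image. Measured intensity is roughly I = B + kP, where B is background, k reflects staining and imaging efficiency, and P is the amount of pMLC. For samples processed together on the same substrate, k cancels:

R = (I treated − B) / (I control − B) ≈ P treated / P control.

Whether R exceeds one depends on how treatment affects the structures carrying pMLC. In monolayers, these are largely stress fibers anchored to matrix adhesions, which inflammation enlarges. In stratified epidermis, the same cytokines can push R below one, possibly because the upper cells depend on junctions and differentiation, both of which suffer.

Her gel cultures remain a single layer attached to matrix, and her question concerns only such sheets. The increase persists in monolayers across 0.5–50 kPa, so she should carry her result forward and predict R > 1.

She should include untreated gels, measure background on the gels themselves, and calculate R for each independent culture. Those cultures will supply the size of the increase, which need not equal that on glass.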